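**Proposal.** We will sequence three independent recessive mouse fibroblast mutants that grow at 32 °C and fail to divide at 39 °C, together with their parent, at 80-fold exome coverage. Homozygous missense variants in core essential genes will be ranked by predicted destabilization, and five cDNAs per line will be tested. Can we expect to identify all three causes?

**Review.** Candidates must meet an absolute condition before any experiment. If a true cause can violate it, better data won't bring that cause back. In maize, demanding a fertility-restoring mutation in every fertile plant can likewise exclude the right gene, because some plants carry another restorer.

Your condition admits heat-labile essential proteins. Any line whose gene is required only at 39 °C would remain unsolved, though how often that occurs is unknown.

Complete loss of such a gene can cause temperature sensitivity. Please retain homozygous or hemizygous nonsense, frameshift and canonical splice variants, and remove the penalty for dispensability at 37 °C. Stain DNA, tubulin and actin after a day at each temperature, then fill each panel with functional matches from both classes, promoting genes hit in more than one line.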